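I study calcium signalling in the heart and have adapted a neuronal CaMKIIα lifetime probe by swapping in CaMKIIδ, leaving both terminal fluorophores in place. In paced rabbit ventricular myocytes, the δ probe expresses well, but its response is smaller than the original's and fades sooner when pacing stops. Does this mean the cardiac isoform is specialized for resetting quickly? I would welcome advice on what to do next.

First find out whether your δ probe forms holoenzymes. Tags that α tolerates seem to disrupt Green Camuiβ in lysate, so δ needs its own test. Subunits lacking neighbours to phosphorylate them should give just such small, brief signals, and rescaling cannot fix that.

Run lysates of both probes through Superose 6 with fluorescence detection, comparing each with its singly tagged isoform. Look for excess late-eluting material, and exclude cleavage by denaturing gel. If assembly is poor, revise the linkers or add untagged δ, then size and pace again before claiming specialization.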